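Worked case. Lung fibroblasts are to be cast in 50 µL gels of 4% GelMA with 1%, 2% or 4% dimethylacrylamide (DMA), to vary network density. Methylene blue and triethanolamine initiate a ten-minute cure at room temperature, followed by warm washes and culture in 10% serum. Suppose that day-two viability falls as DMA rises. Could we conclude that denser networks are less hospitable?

The ingredient being varied ends up in two forms, one built into the product and one left over. Whenever a reaction is incomplete, adding more tends to increase both, and a biological response may belong to either.

Network density is the intended variable here, but so brief a cure can leave most of the DMA free. The series is thus also a dose series of a toxic monomer, delivered at temperatures at which it readily kills. Viability would fall even if density were harmless, and a useful scaffold might be rejected.

The way forward rests on a known property of DMA: it is much less harmful in the cold, probably because uptake slows. Repeat the series with curing at 4 °C, followed by two ten-minute washes at 4 °C in 3 mL per gel. Transfer to 37 °C only in fresh medium, once the monomer has been washed out. Protection may be partial, so losses at 4% remain ambiguous, and the working range is best kept to 2% or less. Hold the chilling period constant and measure the stiffness of every formulation, since some GelMA gels cure stiffer after cooling.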